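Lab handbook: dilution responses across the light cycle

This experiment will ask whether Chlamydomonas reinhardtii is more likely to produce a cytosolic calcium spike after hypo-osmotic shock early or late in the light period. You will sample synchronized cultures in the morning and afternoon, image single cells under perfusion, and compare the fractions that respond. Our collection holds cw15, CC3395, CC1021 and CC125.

Each trace comes from a glass-attached cell containing two dextran-linked dyes. Oregon Green BAPTA brightens when it binds calcium, while Texas Red provides a reference. A spike appears as a brief increase in their ratio, typically only about 6%.

1. Choose CC1021 or CC125. This matters most. Around half or more of these walled cells spike, whereas wall-deficient cw15 and CC3395 yield nothing detectable. Wall-membrane contacts might help sense the shock, but that idea is untested. The strong salt response of cw15 is no reason to use it here.

2. Prepare extra cells for both sampling times, because a third to a half normally fail to respond.

3. Replace buffer with deionized water containing 50 µM CaCl₂ at 3 ml/min. The drop must be steep, as taking away 50 mM sorbitol does not trigger even walled cells. To avoid changing calcium and pH, instead give at least an hour in buffer plus 100 mM sucrose, then perfuse sucrose-free 10% buffer, keeping both at 300 µM Ca²⁺ and pH 7.4.

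4. Record the cell body at 200-300 ms per frame so that brief events are sampled.

5. Smooth and baseline-correct green/red, then mark rises above 3% lasting two frames or longer. Require signal-to-noise of 10 or better, since noise can mimic such small events.

6. Before adopting any other strain, shock about 20 of its cells and 20 of CC1021 for 60 seconds, with buffer-to-buffer controls. This exposes a poor responder without explaining it. Keep a strain that clearly exceeds its control.

7. If CC1021 alone responds, test the other strain's signal-to-noise and dye response, using 120 mM NaCl in calcium-containing buffer if it is wall-deficient. A failed test, or silence in both strains, calls for checking loading, noise and perfusion. If both tests pass, run the time course in CC1021 or CC125.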